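Paired pipette recordings are used to count connections between neurons in brain slices. They can find far fewer than optical methods do, possibly because the approaching pipettes spill ATP and GTP that dampen transmission. The recordings still look excellent. The general danger is that preparing to observe a living process can shift it before the first reading is taken.

Worked case.

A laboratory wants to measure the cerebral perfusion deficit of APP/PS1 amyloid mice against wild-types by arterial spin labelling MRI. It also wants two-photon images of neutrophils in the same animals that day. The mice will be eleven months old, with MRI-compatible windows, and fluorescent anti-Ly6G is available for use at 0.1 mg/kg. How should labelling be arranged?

One step in this work puts a reagent on cells that help determine the reading, and any effect would pass for baseline physiology. The antibody stands in for the spilled solution, and capillary flow for transmission. The direction differs, however, because hindering cells that obstruct vessels would increase flow and understate the disease.

In the APP^NL-G-F model, even this non-depleting dose can improve flow, with no rise detected in wild-types, probably through reduced neutrophil adhesion. Other laboratories' findings are mixed, so the effect in APP/PS1 needs checking. Perform MRI first, report that deficit, and only then inject for microscopy. Rescan a subset of each genotype after antibody or vehicle. If labelling partly rescues perfusion, the gap should narrow more after antibody than after vehicle.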